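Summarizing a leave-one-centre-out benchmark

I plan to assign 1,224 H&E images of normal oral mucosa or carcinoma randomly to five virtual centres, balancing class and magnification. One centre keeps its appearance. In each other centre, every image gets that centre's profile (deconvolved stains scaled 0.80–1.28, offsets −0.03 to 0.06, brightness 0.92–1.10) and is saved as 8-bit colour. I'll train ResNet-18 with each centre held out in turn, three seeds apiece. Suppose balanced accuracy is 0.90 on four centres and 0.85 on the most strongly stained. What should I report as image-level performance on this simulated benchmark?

Recolouring could create a shortcut if the profile an image received predicted its diagnosis. Here, assignment is random, classes are balanced across centres, and normal and carcinoma images within a centre get the same transformation, so the profile carries no information about the label. Any 8-bit clipping under strong staining is simply part of that centre's difficulty.

The centres are essentially equal in size, so they can be weighted equally: (4 × 0.90 + 0.85)/5 = 0.89. Give the per-centre scores and the spread across the three seeds alongside it. Report a mean image-level balanced accuracy of 0.89 across five held-out simulated centres, with a worst-centre value of 0.85 on the most strongly stained.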